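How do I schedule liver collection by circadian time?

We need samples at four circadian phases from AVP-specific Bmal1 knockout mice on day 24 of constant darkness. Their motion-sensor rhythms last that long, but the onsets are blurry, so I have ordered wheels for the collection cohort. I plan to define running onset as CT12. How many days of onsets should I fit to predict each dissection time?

By day 24 you may have no onsets to fit. Despite their lingering home-cage rhythm, most of these knockouts become arrhythmic on wheels about 10–20 days in. Extrapolating early onsets would assign unreliable phases, and keeping only rhythmic runners would bias your samples.

Labs disagree on this, so pilot four weeks with temperature telemetry, with and without wheels. Compare first-week and final-week chi-square periodograms for each mouse. Schedule dissections from whichever readout still gives a usable phase late on, or collect earlier if none does.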